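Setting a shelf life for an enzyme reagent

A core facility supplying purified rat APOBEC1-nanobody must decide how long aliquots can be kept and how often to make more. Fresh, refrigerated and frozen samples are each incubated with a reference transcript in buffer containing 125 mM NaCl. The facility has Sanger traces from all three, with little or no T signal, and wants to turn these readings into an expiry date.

A shelf life can be estimated only from an assay in which fresh enzyme gives a clear signal. At 125 mM NaCl, even sound preparations are likely to look inactive, because 75 mM can already push purified rat APOBEC1 below Sanger detection. Extra enzyme is unlikely to help and brings more storage salt.

Establish the baseline with 1.2 µM fresh fusion and 0.1 µM of a roughly 300-nucleotide transcript in 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor. Hold total NaCl near 20 mM, adding up stock concentration × added volume / reaction volume for every ingredient. Allow 16 hours at 37 °C, as 25 °C can also yield blanks. The threshold is uncertain and laboratories disagree, so verify it at 20, 50, 75 and 150 mM, including a tube without enzyme.

Next, assay stored aliquots at identical final salt and compare sense-strand T/(C+T) at the same cytosines. Healthy material reaches only about 25%, and readings under 5–10% are unreliable. Base expiry on a reproducible decline from the fresh baseline.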